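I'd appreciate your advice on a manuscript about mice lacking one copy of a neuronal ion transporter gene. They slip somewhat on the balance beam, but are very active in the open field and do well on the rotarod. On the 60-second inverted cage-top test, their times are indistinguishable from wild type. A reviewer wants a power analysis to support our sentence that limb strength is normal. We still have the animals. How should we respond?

Matching times can arise when two groups solve the task differently. Healthy mice roam the underside of the grid, while impaired ones settle in one spot with hind paws hooked and tails coiled around the bars. Even mice that are hyperactive on the floor may do this. No power analysis of those times can make serious weakness unlikely, and good rotarod scores cannot either.

Withdraw the sentence for now. Repeat the test on camera and quantify movement, hooking and tail use.

Next, span two posts with roughly 90 cm of 3 mm metal rod, about 60 cm above padding. Let each mouse take hold for three attempts of at most 60 seconds. Log fall time, whether it pulls its hind end up, and whether it moves along. A mouse that reaches a post has succeeded. Keep the attempts separate, as controls alone may improve, and apply Welch's test or censor successes if they are frequent.

Experience with this is limited to one line, so make sure your controls mostly learn it, and compare the outcome with the videos and beam slips. Describe any deficit as involving strength, coordination or trunk control.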